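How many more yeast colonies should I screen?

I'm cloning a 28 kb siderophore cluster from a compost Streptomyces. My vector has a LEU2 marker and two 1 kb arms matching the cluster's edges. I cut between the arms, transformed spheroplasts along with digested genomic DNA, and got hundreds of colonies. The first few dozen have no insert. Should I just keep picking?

You might get lucky, but I would rebuild. Yeast recloses cut vector by end joining, and leucine selection happily accepts the result.

Keep your arms and insert an entire pADH1-URA3 cassette between them. Separate promoter and gene with only a short linker containing a site found nowhere else in the plasmid, such as PmeI, and cut there. Now a vector that simply reseals expresses URA3, so its host dies on 5-FOA. One that recombines through both arms trades the cassette for your cluster. The arms needn't be at the DNA tips.

Don't switch to the familiar version with homology between promoter and URA3. Its roughly 130 bp allowance forces you down to tiny hooks, which can catch nothing from Streptomyces DNA.

Using a ura3 host, transform 0.1–0.2 µg cut vector with 2–4 µg genomic digest, and plate on leucine dropout containing 1 mg/ml 5-FOA. Nobody can promise a hit rate from the little evidence available. Even with a handful of colonies, run PCR on each end and the middle, and confirm positives by restriction pattern.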